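How inactive must something be to serve as a blank? Plant cells with an estradiol-inducible gene for making auxin can form extra callus before any estradiol is given. The gene leaks enough to stimulate growth, so using uninduced cells as the baseline conceals its benefit.

Immunologists meet a similar difficulty with TN6, a chaperone mutant unable to bind folded MHC-I proteins. Produced in excess, it nevertheless restores their display on cells, probably by assisting immature molecules. Both supposed blanks retain enough function to produce the outcome being scored.

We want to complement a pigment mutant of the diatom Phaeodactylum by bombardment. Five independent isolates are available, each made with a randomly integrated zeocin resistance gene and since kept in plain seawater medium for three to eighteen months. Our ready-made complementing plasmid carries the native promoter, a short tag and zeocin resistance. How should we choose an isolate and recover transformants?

The blank here is the untransformed recipient. Its old marker may have quietened in culture, but like the uninduced auxin gene it may still be expressed, and survival, like MHC-I rescue, would not reveal which activity was responsible. Colonies lacking the plasmid would keep their mutant colour, falsely suggesting failed complementation.

Here, though, we can search among isolates for a true blank. Phytophthora sojae offers a precedent: once resident nptII is wholly silent, a fresh copy permits G418 selection again, without removal of the old DNA. Partial silence produces many false positives.

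To see whether the diatom permits this, test all five on zeocin beside wild type and a resistant line, rejecting even weak growers. Require undetectable marker transcript and empty selection plates after mock bombardment, with good drug-free recovery. Pilot the plasmid in an isolate that passes, or change its marker if none does.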